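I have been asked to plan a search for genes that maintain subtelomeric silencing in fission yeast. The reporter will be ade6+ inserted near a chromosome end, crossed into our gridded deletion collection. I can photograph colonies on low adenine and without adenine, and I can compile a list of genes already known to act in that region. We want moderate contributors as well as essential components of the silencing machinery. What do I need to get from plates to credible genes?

The biggest choice is which readout makes the shortlist. Pink looks like the obvious sign of a moderate defect. Yet with the reporter in the centromeric outer repeats, intermediate growth without adenine is richer in known silencing genes than intermediate colour, while strong defects are found about equally well. Colour there gives nearly twice the follow-up and no more known genes. Nobody knows why, and the advantage isn't established at other insertion sites, so I must compare them at mine.

First, I'll cross in the reporter and pin four colonies per strain. Five days at 32°C on selective PMG agar, then two at 4°C, works for the centromeric screen, so I'll start there. I need wild type plus a strong and a mild mutant for this region, and the mild one must separate from wild type.

Second, I'll score both readouts from 1, strong derepression, to 4, wild type.

Third, I'll divide known silencing genes by total strains for every class of each readout, paying most attention to the intermediate class. I'll extend the list class by class until known genes stop appearing, and confirm that mild mutants are present. Known genes are only a proxy, so strains that change colour alone might still be real, weak mutants.

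Fourth, I'll measure native subtelomeric transcripts by RT-qPCR. At the centromere only about half of unannotated hits hold up, so I should allow for losses. I'll retest negatives with ura4+ at the same site to identify ade6+-specific effects, although derepressing both reporters doesn't by itself confirm a hit.

Fifth, I'll verify by PCR both my hits and the known genes I missed, because some library strains retain the gene. New hits get remade as independent deletions, and absence from my list won't rule anything out.

I'll shortlist growth classes 1 and 2, changing the readout or boundary only if my known genes call for it.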